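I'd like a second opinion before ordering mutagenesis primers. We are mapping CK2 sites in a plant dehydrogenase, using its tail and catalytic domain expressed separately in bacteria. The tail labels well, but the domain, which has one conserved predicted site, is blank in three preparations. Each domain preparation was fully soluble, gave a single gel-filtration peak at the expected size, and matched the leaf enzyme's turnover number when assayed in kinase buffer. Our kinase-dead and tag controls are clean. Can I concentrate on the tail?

Yes, go ahead with the tail. Shorter, nested pieces are needed when a bacterial fragment may be blank because misfolding has hidden its sites. Your domain has native activity in the very buffer used for labeling, so CK2 has been offered a properly folded substrate. Set that domain aside provisionally. Change each predicted tail site to alanine, singly and together, and compare background-subtracted signal per mole with the wild-type tail. Then look for the confirmed sites in enzyme isolated from leaves, and test whether the mutants rescue a null plant.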